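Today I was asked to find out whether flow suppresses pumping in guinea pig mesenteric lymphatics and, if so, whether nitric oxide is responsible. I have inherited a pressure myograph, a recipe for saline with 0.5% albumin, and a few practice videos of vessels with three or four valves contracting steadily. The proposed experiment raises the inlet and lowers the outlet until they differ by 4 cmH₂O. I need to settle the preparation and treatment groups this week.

A pressure gradient produces less wall shear when the flow path has more resistance. Flow is Q = ΔP/(pipette resistance + vessel resistance), and shear is 32μQ/(πD³), with viscosity μ and internal diameter D. This probably explains why healthy rat mesenteric segments with three or four valves seldom respond at 4 cmH₂O, while most two-valve pieces do. A flat trace from my long vessels would therefore not establish a species difference.

That explanation is inferred, and I cannot assume guinea pigs behave like rats, so I will pilot both lengths. I will start with two-valve pieces, holding inlet/outlet pressures at 3/3, 4/2 and 5/1 cmH₂O for two minutes apiece. In long pieces I will also try 1 mM L-arginine in the tubing, pipettes and lumen, which usually brings out inhibition in rat vessels. I will label those responses as enhanced.

My nitric oxide test needs its own arginine-free vessels, because the supplement can outcompete the blocker. I will record responsive short segments before and after 20–30 minutes of 100 µM L-NAME.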